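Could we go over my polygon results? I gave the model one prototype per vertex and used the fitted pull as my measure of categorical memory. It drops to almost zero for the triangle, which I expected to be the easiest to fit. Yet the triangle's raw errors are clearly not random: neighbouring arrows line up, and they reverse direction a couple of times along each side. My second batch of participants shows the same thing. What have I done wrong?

Most likely your model has too few prototypes for the triangle. One per vertex imposes the count and predicts a single reversal along each side, where errors switch from pointing at one corner to pointing at the other. Extra reversals suggest extra attractors, plausibly at the side midpoints, since attraction can lie along edges as well as near vertices. Pulls toward and away from the vertices then cancel, giving a fit near zero despite strong bias. With the pattern repeating in a second batch, I'd trust the arrows and stop treating that parameter as the amount of categorical memory.

The quickest check is to plot the error component parallel to each side against position along it, pooling the sides if they look alike. Zero crossings where arrows converge are attractors, and those where they diverge are category boundaries. Convergence at the midpoint would support adding prototypes there.

If the arrows converge somewhat short of the corners instead, your prototypes may be misplaced, so that targets on either side of the true location pull in opposite directions. Add one shared parameter letting them slide toward the centre. If errors mainly point away from the triangle's symmetry axes or edges, try a boundary repulsion term. To rule out a coding or fitting problem, simulate triangle responses with a known vertex pull and confirm that you recover it.

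I'd then compare vertices only, vertices plus midpoints, and freely placed prototypes constrained by symmetry. Give each type its own pull, use soft category assignment and run about 20 starting points to avoid local minima. Develop the models on batch one and compare predictions on batch two, looking for the one that leaves no pattern in the residual arrows. Do this for every polygon, since the others may be underestimated too. Even the winner may miss weak or elongated regions, so report its count as imposed.

If none fits, estimate each shape's smoothed error field from half the participants and measure how much error variance it predicts in the rest. That lets you compare systematic bias across shapes without assuming where the prototypes are.

To map the attractors themselves, use serial reproduction, which accumulates shared biases. Start about 500 chains at random positions, passing each response to a new person for about 20 rounds, or until the distribution settles. Smooth with a Gaussian about 0.025 of image size wide, count only peaks that survive split halves and different smoothing, and report viewing time, since brief exposures can simplify the map.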